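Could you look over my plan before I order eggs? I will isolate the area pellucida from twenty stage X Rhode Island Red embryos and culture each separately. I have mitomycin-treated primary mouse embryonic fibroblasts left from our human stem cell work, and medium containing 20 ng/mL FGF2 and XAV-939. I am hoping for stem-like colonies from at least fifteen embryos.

Replace those feeders with the STO line. On primary fibroblasts in this medium, chicken cells mostly differentiate, leaving you perhaps two cultures. STO makes fifteen realistic.

Inactivate STO with 10 µg/mL mitomycin C for two hours, wash, and plate on gelatin the day before seeding. Include IWR-1 alongside XAV-939, although that alone would not rescue your present feeders. Cut FGF2 to 4 ng/mL, because your dose hinders passaging. Support for this recipe is limited, so try a few extra eggs first. Even good cultures will last just several passages.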